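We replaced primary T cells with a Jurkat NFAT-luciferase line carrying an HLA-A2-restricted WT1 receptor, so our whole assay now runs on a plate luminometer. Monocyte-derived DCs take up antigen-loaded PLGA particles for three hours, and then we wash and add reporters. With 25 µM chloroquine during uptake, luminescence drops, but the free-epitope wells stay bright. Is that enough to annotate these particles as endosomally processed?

You will need to borrow a flow cytometer first. Your reporter depends on peptide-HLA complexes just as a primary T cell does, and chloroquine can leave DCs with less surface HLA-A2. Wells flooded with epitope may stay bright anyway. The loss is not widely documented, so find out whether it happens on your plates.

Treat a companion plate identically, omit the reporters, and stain for HLA-A2 and viability. For every donor, compute (drug signal − background) / (vehicle signal − background). Also retest chloroquine at an epitope dose giving the same luminescence as untreated particle wells. If both checks hold steady, this explanation is unlikely. If HLA-A2 declines, annotate the particles as drug-sensitive and note that reduced MHC-I and impaired processing are indistinguishable.

To locate processing, try cathepsin S inhibitor (5 µM), MG132 (10 µM) and epoxomicin (0.25 µM), applying the same checks. Run one plate without LPS and another with 100 ng/ml added with the particles. TLR4 engagement can make an antigen's presentation require the proteasome, although that needs testing for particles. Annotate the two conditions separately.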